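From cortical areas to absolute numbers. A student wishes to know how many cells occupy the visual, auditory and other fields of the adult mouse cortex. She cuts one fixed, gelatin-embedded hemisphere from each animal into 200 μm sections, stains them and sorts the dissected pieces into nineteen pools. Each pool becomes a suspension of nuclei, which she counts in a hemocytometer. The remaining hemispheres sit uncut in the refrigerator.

The telling detail is how many fragments were handled before homogenization. Such processing can lower summed counts by around 25-30%, although nothing appears missing and nothing was washed. She should therefore count each uncut cortex whole, with matching anatomical limits, and calculate F = intact total / regional sum. Multiplying each field by that animal's F before averaging corrects the shortfall, provided the hemispheres are symmetric and losses proportional. Without uncut tissue, she could borrow a factor near 1.4 for this workflow, labeling the result provisional until paired hemispheres confirmed that sparsely tested value.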